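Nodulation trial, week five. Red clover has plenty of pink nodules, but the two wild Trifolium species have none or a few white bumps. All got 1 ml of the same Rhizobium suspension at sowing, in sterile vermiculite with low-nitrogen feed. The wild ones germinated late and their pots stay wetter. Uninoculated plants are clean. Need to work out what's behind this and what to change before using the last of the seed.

My best bet is a strain mismatch. Clover rhizobia are often host specific, and white bumps fit ineffective nodulation. The red clover shows that the inoculum was viable, but I probably need different strains for the wild species.

Late germination comes next, since the bumps may just be young, or the bacteria may have declined before roots appeared. Wet pots could also be suppressing nodulation by starving roots of oxygen.

Before using more seed, I'll slice a few bumps, improve drainage, and split the existing plants between fresh original inoculum, rhizobia from their own species, and no further inoculum. Pink nodules within three to four weeks in all groups would implicate age or wetness. Success with both fresh inocula would suggest timing, and success only with their own rhizobia would confirm a mismatch. I can get those from a culture collection or surface-sterilised pink nodules on wild plants, with soil from the collection site as a fallback.

For the final sowing, I'll scarify a few seeds first to check the method, then germinate the rest on water agar, starting ahead of the red clover. Each seedling gets 1 ml of the best strain, at about 100 million cells per ml, at transplanting. I'll water by pot weight, keep uninoculated and nitrogen-fed controls, and count weeks from inoculation.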